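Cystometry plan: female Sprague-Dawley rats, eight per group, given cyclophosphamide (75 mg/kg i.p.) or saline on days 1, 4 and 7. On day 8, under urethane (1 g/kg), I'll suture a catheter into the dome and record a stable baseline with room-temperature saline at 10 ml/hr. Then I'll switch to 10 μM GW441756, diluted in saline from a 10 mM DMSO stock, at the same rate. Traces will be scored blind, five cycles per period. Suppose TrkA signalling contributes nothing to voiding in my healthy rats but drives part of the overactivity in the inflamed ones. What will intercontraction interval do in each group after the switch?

At a constant infusion rate, intercontraction interval reflects the volume needed to trigger the next void, with each minute representing about 0.17 ml here. Cyclophosphamide sensitises bladder afferents, so the inflamed rats should start with shorter intervals.

The switch introduces DMSO as well as inhibitor, so could the solvent move the interval? Diluting 10 mM to 10 μM leaves 0.1% DMSO. Its familiar effects on urothelial permeability and bladder nerves involve concentrations in the tens of percent, and the 50% used for clinical instillation is 500 times this level. Even with a leakier, inflamed lining, 0.1% is very unlikely to change voiding appreciably.

In the healthy rats, the interval should stay at about its baseline value, within ordinary cycle-to-cycle variation. In the inflamed rats, it should lengthen as GW441756 reaches the tissue and blocks TrkA, giving less frequent voids at larger filling volumes. Because TrkA drives only part of the overactivity, their intervals should move towards the healthy value while remaining shorter than it.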